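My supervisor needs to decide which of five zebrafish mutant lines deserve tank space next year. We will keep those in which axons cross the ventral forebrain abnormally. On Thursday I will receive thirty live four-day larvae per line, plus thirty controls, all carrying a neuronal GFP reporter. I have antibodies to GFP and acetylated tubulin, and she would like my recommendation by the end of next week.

My recommendation depends on seeing commissures that sit behind the eyes and jaw. If I reach for paraformaldehyde out of habit, I am committing to 180 dissections, or about fifteen hours. The fixative is therefore the decision that matters most.

I will put the anesthetized larvae, one tube per line, into 2% trichloroacetic acid in PBST (phosphate-buffered saline with 1% Triton X-100) overnight at 4°C. After washing, I will rock them in 1 mg/mL collagenase in buffered saline until they begin to crumble, for 20 minutes at most. Several PBST rinses and a gentle swirl in a dish should release the brains together. Then I can block and apply both primaries at 1:1,000, followed by secondaries at 1:500, each overnight at 4°C. I will score the antibody signal, since native GFP and bright-field detail will be unreliable.

A commissure torn during preparation could make us keep the wrong line, and recovery rates are unknown. I will first digest spare controls for 10, 15 and 20 minutes, count whole brains and check that their commissures are continuous.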